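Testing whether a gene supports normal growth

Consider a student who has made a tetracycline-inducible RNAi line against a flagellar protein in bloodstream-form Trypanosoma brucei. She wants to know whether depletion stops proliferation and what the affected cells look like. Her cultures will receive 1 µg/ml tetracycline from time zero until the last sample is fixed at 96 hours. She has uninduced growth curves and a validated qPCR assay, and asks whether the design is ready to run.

Inducer dose needs special care when an experiment asks whether cells recover after its removal. Carryover could then prolong silencing, so one titrates doxycycline, starting around 300 pg/ml, to the lowest fully arresting concentration. This student's cells remain in inducer until they are fixed. Nothing depends on switching RNAi off, and her routine 1 µg/ml tetracycline is appropriate. She can proceed as follows.

1. Grow the line with its selection drugs in medium containing tetracycline-free serum. This limits unintended silencing in the control.

2. Divide an exponentially growing culture into matched flasks at about 1×10^5 cells/ml. Add tetracycline to 1 µg/ml in one set and the same volume of solvent to the other.

3. Count both sets at least daily. Dilute as needed to keep them below about 1×10^6 cells/ml, since crowding itself slows growth. Replenish tetracycline in the induced flasks so that induction continues throughout.

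4. Calculate cumulative growth by multiplying each density by all preceding dilution factors, and plot it on a logarithmic axis. This makes flasks with different dilution histories comparable.

5. Collect RNA from both sets early, for example at 24 hours, and measure the target against a stable reference transcript. Early sampling confirms knockdown before dying cells complicate the measurement.

6. Fix samples at each count, stain their DNA, and score nuclei, kinetoplasts and cell shape. The earliest abnormalities are the most likely to be direct consequences of depletion.

7. Repeat the experiment, preferably including an independent clone, to check that the phenotype is reproducible.

A fall in target mRNA followed by a growth defect confined to induced cultures supports the conclusion that the protein is needed for normal proliferation. That answers her question, and she has no need to search for a minimum dose first.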